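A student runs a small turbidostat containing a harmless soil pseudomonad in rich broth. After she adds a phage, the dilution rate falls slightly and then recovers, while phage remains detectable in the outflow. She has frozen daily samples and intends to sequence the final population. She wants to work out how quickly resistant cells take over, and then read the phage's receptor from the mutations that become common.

Calling this recovery a mutant takeover could mistake sensitive cells for resistant ones. If both grow equally, but phage kills sensitive cells at rate k, the mutant-to-parent ratio rises as exp(kt). Scarce receptor makes k small, so mutants stay rare. Therefore, compare media with and without phage, find one where the parent clears, and keep it through selection and validation. For LUZ24-like phages on Pseudomonas aeruginosa PAO1, acetate minimal medium works, whereas LB leaves growing cells with roughly tenfold less Psl receptor. Other laboratories' findings vary, so check clearing before restarting.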